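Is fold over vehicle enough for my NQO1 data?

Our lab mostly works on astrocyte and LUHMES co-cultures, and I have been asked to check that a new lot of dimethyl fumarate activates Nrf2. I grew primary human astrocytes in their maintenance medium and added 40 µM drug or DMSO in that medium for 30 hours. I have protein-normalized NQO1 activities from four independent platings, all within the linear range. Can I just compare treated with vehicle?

Dividing by matched vehicle is standard, and its weakness is that it hides any baseline rise caused by the medium. That matters when astrocytes move into Advanced DMEM/F12-based neuronal medium, which can raise Nrf2 enough to leave activators with no visible effect. Your cells stayed in maintenance medium throughout, so that cause is absent and the ordinary analysis is right. Calculate treated over DMSO for each plating, take logs, and find the mean and its 95% confidence interval with n = 4. Back-transform these and report the fold induction.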